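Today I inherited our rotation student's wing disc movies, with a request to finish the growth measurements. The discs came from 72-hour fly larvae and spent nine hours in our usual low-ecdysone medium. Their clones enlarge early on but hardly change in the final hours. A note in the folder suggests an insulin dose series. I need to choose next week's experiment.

Nothing in these curves singles out insulin. Extracellular adenosine can also curb proliferation, and these young explants no longer have a larva clearing it for them. I'll start with adenosine deaminase at 8.3 ng/ml, present from dissection, and give sibling discs vehicle. Because the reports of benefit are only qualitative, I need my own late mitotic counts and volume growth rates. Sustained growth with the enzyme would tell me that the flattening depended on our medium. The insulin series can wait for that answer, and I'll omit methoprene, which is reportedly ineffective here.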